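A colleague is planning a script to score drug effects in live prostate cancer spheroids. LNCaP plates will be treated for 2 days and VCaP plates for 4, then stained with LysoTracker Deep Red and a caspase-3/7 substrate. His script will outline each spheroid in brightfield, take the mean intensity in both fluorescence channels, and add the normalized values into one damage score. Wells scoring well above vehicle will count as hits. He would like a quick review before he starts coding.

Make total Deep Red fluorescence its own output, and score a decrease as the drug effect. The plan follows the common view that LysoTracker staining rises with damage. In these lines at these times, however, the total falls with dose and usually follows ATP. Taking the mean discards the contribution of size, and arrested spheroids can even look slightly brighter on average, though that impression hasn't been put into numbers. The proposed score could therefore overlook active drugs.

The pipeline should be built as follows.

1. Standardize the input by staining with 20 nM dye for about 8 hours after treatment and imaging at fixed, unsaturated settings.
2. Subtract background and sum the Deep Red pixels inside each outline. Divide by the vehicle average for that plate.
3. Export mean intensity, area, roundness and total caspase signal in separate columns. Disruption can inflate area, and roundness exposes it.
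4. Flag diameters above about 450 µm, where apoptotic cores form even without treatment. Seed smaller spheroids if these cores obscure drug-induced caspase signal.
5. Before screening, image one dose-response plate per line at the planned exposure, then measure ATP in the same wells. Have the script plot total signal divided by ATP against dose.
6. Measure ATP in spare wells at dosing, and locate the dose that holds ATP at that level. EC50s below it point towards arrest and those above it towards killing. A lower total alone should never be labeled cell death.

For cisplatin, docetaxel, etoposide and ARN-509, he can expect dye and ATP EC50s within twofold, with two exceptions. The dye misses the low-dose ATP response to cisplatin in VCaP, and it responds to ARN-509 in LNCaP where ATP yields no EC50. Etoposide is thus a convenient choice for testing the code. Compounds that act on lysosomes need their own check, as the relationship may not carry over to them.

If signal per unit ATP varies with dose, he should switch viability measures and investigate senescence or lysosomal effects. If it holds steady, he should drop the combined score and call hits from reduced total fluorescence.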